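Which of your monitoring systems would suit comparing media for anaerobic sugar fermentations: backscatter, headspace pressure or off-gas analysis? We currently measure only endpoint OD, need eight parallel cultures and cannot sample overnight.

Headspace pressure is the best fit, provided your organism produces gas, as yeasts do. It records unattended, is usually affordable for eight vessels and ignores medium colour and turbidity. Cumulative gas gives you lag, maximum rate and final yield for each medium. I don't represent a supplier, so confirm specifications for any particular model.

The other two are better in particular cases:

- Choose backscatter if biomass is your main interest, or if you use homofermentative lactic acid bacteria, which make little gas (pH logging also suits those). Bubbles, particles and settling disturb the signal, so calibrate for each medium.
- Off-gas analysis is worthwhile if you need to distinguish carbon dioxide from hydrogen or already run sparged reactors. Eight channels need controlled gas flows and multiple sensors or a multiplexer, usually making it the dearest option.

For a first run, I'd use pressure-rated 250 mL bottles with automatic venting, each holding 100 mL of medium with 20 g/L sugar. Flush with nitrogen, let them reach incubation temperature before zeroing, and log every 10 minutes with constant mixing. Venting is essential, because an alcoholic fermentation of those 2 g of sugar releases about half a litre of carbon dioxide, enough to add roughly 2 bar to a sealed bottle.

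Eight positions let you run your reference medium and three candidates in duplicate. Use one inoculum, keep liquid and headspace volumes identical, and repeat on another day. Leak-test the assembled bottles overnight first, since a slow leak looks just like a poor medium.

The main trap is that pH and buffering affect the reading. Media retain more carbon dioxide above about pH 6, while bicarbonate buffers release it as acids form, so match the buffer and starting pH where you can. Keep your endpoint OD, and add residual sugar and product measurements to confirm the ranking.

Plot the gas production rate too. A rise ending in a sharp drop usually means the sugar is gone, while a long, flat rate with sugar remaining suggests a missing nutrient, low pH or product inhibition. Even rich media can run short of trace metals, particularly iron for acetogens, so test candidate nutrients one at a time.

Before buying, ask for a trial with your best and worst media, and check that the difference clearly exceeds the scatter between replicates.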